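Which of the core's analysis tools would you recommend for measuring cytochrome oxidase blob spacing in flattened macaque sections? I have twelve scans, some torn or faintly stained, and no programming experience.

I'd mark blob centers by hand in Fiji, which is free and needs no programming. I don't know which tools your core offers, but anything that exports point coordinates will do. Twelve scans is a manageable number, and your eye will handle tears and faint staining better than an automatic threshold.

Calibrate each scan with Set Scale, using the scanner resolution or a scale bar. On a grayscale copy, apply a Gaussian blur with a sigma of about 30 to 50 micrometers and adjust the contrast. Outline intact, readable regions of V1, ideally with 50 or more blobs each, and save them in the ROI Manager. Click each blob center with the Multi-point tool, then choose Measure to get the coordinates.

Ask the core staff to turn those into nearest-neighbor distances, which takes only a simple spreadsheet. Treat each intact piece separately, because distances across tears are meaningless. Any blob closer to an edge than to its nearest neighbor should count only as a neighbor for others. Expect very roughly 0.35 to 0.55 mm, and report one value per animal, stating whether you corrected for shrinkage.

If clicking gets tedious on the well-stained sections, Find Maxima with the light background option will propose centers that you can correct. Watch for vessel holes and debris disturbing the detection. Fourier analysis is a useful cross-check on large intact regions, while wavelets are worth the setup mainly if you want to map how spacing changes across V1. These measure pattern period, which differs from nearest-neighbor distance, so keep one measure throughout.

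Start with your best and worst scans, and have a colleague mark them independently with the file names hidden. If your spacings differ by more than about 10% on the faint one, consult an adjacent section or exclude that region, since missed blobs inflate spacing.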